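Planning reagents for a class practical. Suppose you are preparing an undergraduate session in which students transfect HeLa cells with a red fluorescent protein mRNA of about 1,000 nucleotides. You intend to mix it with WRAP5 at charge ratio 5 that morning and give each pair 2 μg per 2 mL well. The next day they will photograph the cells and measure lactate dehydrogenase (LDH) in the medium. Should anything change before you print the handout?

Halve the dose. Freshly mixed, 2 μg damages HeLa membranes, so students should expect LDH release at or above the toxicity cutoff of about 20%. Fresh 1 μg is nontoxic, although it may be dimmer.

Particles kept mixed at 4 °C for 30 days cause very little release at 2 μg and still express, but have no proven advantage over halving. Prepare them for the class only if, on a shared test plate, they are nontoxic and express more than fresh 1 μg in two batches. Otherwise, print 1 μg of mRNA with 3 nmol of WRAP5, mixed that morning.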